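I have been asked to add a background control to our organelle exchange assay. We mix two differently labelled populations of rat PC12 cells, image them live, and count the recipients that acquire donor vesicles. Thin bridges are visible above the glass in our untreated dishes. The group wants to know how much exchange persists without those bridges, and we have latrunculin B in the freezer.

Is there any reason to avoid latrunculin here? There would be in Dictyostelium, where 10 µM latrunculin B multiplies nanotubes roughly 25-fold, possibly with microtubule support, and a tube-free control calls for 50 µM cytochalasin D. But PC12 cells are mammalian, and their actin-dependent tubes are routinely suppressed by latrunculin. That concern does not apply.

I will use latrunculin B beside a matched DMSO control, confirm during the usual live imaging that the bridges have gone, and subtract the treated value from the vehicle value.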